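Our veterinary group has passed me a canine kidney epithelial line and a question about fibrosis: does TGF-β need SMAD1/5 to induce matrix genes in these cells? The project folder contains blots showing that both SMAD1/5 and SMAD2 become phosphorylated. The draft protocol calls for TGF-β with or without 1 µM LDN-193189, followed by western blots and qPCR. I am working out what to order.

Unchanged matrix genes would tell me little unless SMAD1/5 were really off. That LDN-193189 dose stops BMP signaling but can leave part of the TGF-β response, perhaps because drug-bound ACVR1 still offers SMAD1/5 to TGFBR1. So I need SB-431542 too, at roughly 0.125–0.25 µM alongside it. The customary 10 µM would take out SMAD2 as well.

Those doses come from human and mouse mammary lines, so I must titrate in dog cells. I will locate the phosphorylation peak, probably near an hour, then compare unstimulated cultures against TGF-β with vehicle, either drug, both drugs, or 10 µM SB-431542. BMP4 with and without LDN-193189 will test the stock.

For each normalized band, I will calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated). I want the smallest SB-431542 addition that takes phospho-SMAD1/5 to zero on this scale with phospho-SMAD2 near one.

I also need primers for ID1 and ID3, which should lose induction, and JUNB, which should keep it. Losing JUNB means cutting the dose. Ideally, I will confirm the matrix result with a SMAD1/SMAD5 double knockout.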